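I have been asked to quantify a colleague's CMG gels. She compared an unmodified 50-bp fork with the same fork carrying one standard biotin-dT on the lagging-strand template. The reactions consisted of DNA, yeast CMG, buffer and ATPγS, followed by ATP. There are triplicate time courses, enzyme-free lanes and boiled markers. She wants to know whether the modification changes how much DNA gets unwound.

Biotin-dT on a short fork makes me check what was bound to it, and when. If streptavidin or traptavidin is attached before CMG arrives, the bulky protein can reduce yield, apparently by getting in the way of loading. Streptavidin can also come off the duplex by itself and give the appearance of displacement.

These reactions contain neither protein. The only difference between the forks is a small, covalently attached group, so there is no bound protein to crowd the junction and nothing to dissociate. I have no addition to reorder and no retention to test. The ordinary comparison answers her question.

I'll subtract background and calculate F, the single-stranded signal divided by the total signal in each lane, using the boiled marker to identify the product. With F₀ from the matching enzyme-free lane, the corrected fraction is (F − F₀)/(1 − F₀). Then I'll plot both time courses with their replicates and report the difference, with its uncertainty, as the effect of the modification on unwinding.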